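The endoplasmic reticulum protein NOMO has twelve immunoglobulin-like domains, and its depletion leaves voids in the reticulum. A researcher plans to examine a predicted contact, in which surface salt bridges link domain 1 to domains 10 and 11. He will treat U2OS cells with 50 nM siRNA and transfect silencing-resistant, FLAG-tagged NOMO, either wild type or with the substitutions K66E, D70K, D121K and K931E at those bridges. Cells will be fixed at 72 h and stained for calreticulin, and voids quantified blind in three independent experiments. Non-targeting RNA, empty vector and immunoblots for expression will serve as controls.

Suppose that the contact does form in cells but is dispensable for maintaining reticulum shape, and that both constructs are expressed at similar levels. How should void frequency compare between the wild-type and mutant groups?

The main way the mutant could fail despite a dispensable contact is by misfolding, so it helps to compare the energies. A surface charge reversal typically costs roughly 0 to 1 kcal/mol of folding stability, whereas an Ig-like domain is stable by roughly 4 to 8 kcal/mol. Even with three substitutions apparently in domain 1 and the fourth in a distant domain, the likely cost leaves most molecules folded. Similar expression doesn't prove correct folding, but it argues against heavy degradation. Misfolding would need one of these residues to have an unusual structural role, and nothing given suggests that.

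Timing and coverage could also limit rescue. Knockdown develops over roughly one to three days as existing NOMO is degraded or diluted, while plasmid expression generally appears within a day, so replacement protein should be present well before fixation at 72 h. Plasmid transfection usually reaches fewer cells than siRNA does, however. If it reached 60%, for example, about 40% of depleted cells would remain unrescued. That would raise void frequency in both groups alike, and scoring FLAG-positive cells would sharpen the comparison.

You should expect about the same low void frequency with wild-type and mutant NOMO. Both should fall well below siRNA plus empty vector and approach the non-targeting control among expressing cells. The substitutions can break the contact without bringing back voids, because under your supposition reticulum shape doesn't depend on it. Equal rescue would therefore be no evidence that the contact fails to form.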